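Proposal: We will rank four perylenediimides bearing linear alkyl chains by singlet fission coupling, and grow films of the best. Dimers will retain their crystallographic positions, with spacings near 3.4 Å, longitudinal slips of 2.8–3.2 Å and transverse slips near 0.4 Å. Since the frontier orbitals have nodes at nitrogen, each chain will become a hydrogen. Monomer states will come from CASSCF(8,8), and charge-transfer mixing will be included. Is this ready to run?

Review: Dimers often drift from their real packing on optimisation, but yours are held at the crystal positions.

My concern is that a property of one molecule is being used to justify simplifying a pair. Nodes explain why a substituent leaves its own chromophore's energies alone. They offer no assurance about the molecule next door, whose orbitals may lie directly beneath that substituent.

With a large longitudinal slip and almost no transverse one, your chains are placed to bring hydrogens close to the neighbour's π carbons. That contact is probably why side chains in such stacks can change the coupling by as much as a factor of two. Some couplings rise and others fall, so the errors will not cancel across your series, and you could grow films of the wrong compound.

Please revise before running. Inspect all four dimers with their chains present, and keep each chain through any atoms that approach the partner. That means at least N–CH₂CH₃, oriented as in the crystal, because methyl also falls short. Support for ethyl being sufficient is thin, so compare its coupling with the full chain's at one affordable level for every packing with contacts, and extend it where they differ. Choose a compound only if its lead clearly exceeds the remaining discrepancy.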